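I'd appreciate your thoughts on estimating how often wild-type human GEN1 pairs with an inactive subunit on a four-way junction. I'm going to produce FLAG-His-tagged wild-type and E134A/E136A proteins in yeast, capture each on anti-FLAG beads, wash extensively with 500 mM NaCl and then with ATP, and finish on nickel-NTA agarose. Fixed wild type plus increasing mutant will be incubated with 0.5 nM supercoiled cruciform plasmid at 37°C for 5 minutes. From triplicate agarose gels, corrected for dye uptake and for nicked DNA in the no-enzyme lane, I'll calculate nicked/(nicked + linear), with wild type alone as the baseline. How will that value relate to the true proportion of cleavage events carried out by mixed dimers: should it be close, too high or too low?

The estimate depends on each kind of dimer leaving a distinct, lasting product. GEN1 is largely monomeric in solution and dimerizes on the junction, so separately purified proteins can mix freely. Two wild-type subunits make paired incisions and give linear DNA, a mixed dimer makes one and gives a nicked circle, and two mutant subunits leave supercoiled DNA, which is rightly excluded from the ratio.

The first possible leak is that a nicked circle could be cut again and counted as linear, making the value too low. However, the cruciform is held extruded by negative supercoiling. Once the nicked plasmid is released and relaxes, the hairpins are reabsorbed into duplex at 37°C, removing the substrate. A substantial loss would require an active subunit to replace the mutant before that happens, which should be a minor route. The nick therefore preserves a record of the first cleavage event.

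Nicked circles could also arrive from elsewhere. A yeast nuclease or topoisomerase in the mutant stock would add nicked or similarly migrating relaxed DNA as the titration rises, escaping both controls. It would have to convert an appreciable share of the plasmid within five minutes, which is unlikely after two affinity steps and stringent washing. A mutant-only lane at the highest concentration would confirm this.

Wild-type dimers may occasionally leave after one incision, but the second cut normally follows quickly, and the wild-type baseline measures this small contribution. Plasmid that was already nicked lacks a stable cruciform and remains unchanged, so subtracting it is valid. Unequal staining is also corrected.

The value should therefore be close to the true proportion of cleavage events made by mixed dimers, once the small baseline is allowed for. It should rise with added mutant while total cleavage eventually falls. It describes productive cleavage events, so it need not equal the proportion of all bound dimers that are mixed.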